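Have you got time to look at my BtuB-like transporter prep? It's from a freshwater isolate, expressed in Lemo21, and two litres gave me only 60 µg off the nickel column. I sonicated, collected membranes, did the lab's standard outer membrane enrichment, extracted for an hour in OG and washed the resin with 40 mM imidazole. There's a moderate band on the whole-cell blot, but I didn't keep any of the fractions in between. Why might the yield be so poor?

My best bet is that most of it stayed in the pellet after OG, which often extracts outer membranes poorly. Repeat with 100 mL and blot equivalent amounts of every fraction to distinguish these causes:

- Signal in the post-OG pellet suggests poor extraction. Try 1% LDAO or 3% Elugent for two hours at room temperature after lysozyme treatment. If your enrichment uses sarkosyl, extract untreated total membranes alongside, since sarkosyl can make a foreign porin hard to extract and might do the same to your transporter.
- Signal in the low-speed pellet, given good lysis, suggests inclusion bodies. Tune with 0.1 to 1 mM rhamnose at 20 °C.
- Signal in the flow-through or wash means weak binding. Remove any EDTA and wash with 15 to 20 mM imidazole.
- Signal in the enrichment supernatant means that step, probably sarkosyl, is stripping it. Extract total membranes instead.

Include unboiled samples, since a heat shift indicates folding. If little is folded, try refolding from urea.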